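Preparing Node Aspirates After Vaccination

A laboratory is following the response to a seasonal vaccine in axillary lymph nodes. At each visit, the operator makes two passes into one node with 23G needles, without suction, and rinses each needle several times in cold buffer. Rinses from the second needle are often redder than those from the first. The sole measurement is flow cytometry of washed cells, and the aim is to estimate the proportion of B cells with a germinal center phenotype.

Combine all the rinses from both passes and prepare the cells in the ordinary way. Pellet them, lyse red cells if necessary, wash, count and stain with a viability dye and the antibody panel. Report germinal center cells as a fraction of live B cells, keeping the gates consistent across visits.

Keeping rinses apart matters when the analyte is soluble protein. A needle's few microliters are diluted about a hundredfold by a 1 mL rinse, and adding weaker rinses can push proteins below detection. For that purpose, the first rinse of the second pass is provisionally preferred, because it seems to recover more protein than the cleaner first pass.

In this laboratory, only washed cells are measured. Centrifugation collects them from whatever volume they were rinsed into, so extra buffer does not weaken the signal, and pooling supplies more events for estimating an uncommon population. The routine check for blood admixture still applies: few monocytes and an enrichment of follicular helper T cells support a predominantly nodal sample.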